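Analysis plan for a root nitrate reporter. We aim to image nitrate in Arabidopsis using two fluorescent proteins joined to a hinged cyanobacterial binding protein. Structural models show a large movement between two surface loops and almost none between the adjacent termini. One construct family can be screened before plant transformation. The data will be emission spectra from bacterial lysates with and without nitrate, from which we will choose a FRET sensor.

We will screen terminal fusions, crossing all native and circularly permuted donors and acceptors. Displacement will not determine the design, because bulky loop insertions can hinder folding or closure, while adjacent fluorophores can respond, probably by rotating. For each pairing, we will calculate the fractional change in acceptor-to-donor ratio on adding nitrate. Clones whose peaks reproducibly move in opposite directions will be ranked by its magnitude, regardless of sign. Because evidence for this layout is limited, exposed loops away from the pocket will be the fallback if none qualifies.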